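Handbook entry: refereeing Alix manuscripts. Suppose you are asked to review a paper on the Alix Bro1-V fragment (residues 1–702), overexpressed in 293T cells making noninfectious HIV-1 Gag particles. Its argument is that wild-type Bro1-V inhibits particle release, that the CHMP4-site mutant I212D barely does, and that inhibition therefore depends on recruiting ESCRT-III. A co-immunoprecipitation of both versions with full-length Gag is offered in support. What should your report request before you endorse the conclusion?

1. Ask for wild type and I212D side by side against full-length Gag, Gag lacking p6 and Gag lacking nucleocapsid (NC), with matched inputs. Alix holds NC through its Bro1 domain and p6 through its V domain, so a full-length band can outlast the loss of either contact. Bro1-V I212D fails to pull down p6-deleted Gag where wild type succeeds, judging by unquantified blots, yet anecdotally it still pulls down full-length Gag. Probably its NC contact is impaired and p6 sustains the binding.

2. Require the exact construct used in the release assay. I212D spares Gag binding in isolated Bro1, so a control with that domain would give false reassurance. The defect concerns overexpressed Bro1-V in 293T cells, and any claim about full-length or endogenous Alix needs its own test.

3. Check that the mutant is expressed comparably and that wild type pulls down every Gag version. Otherwise an empty mutant lane tells you nothing. If both conditions hold, losing a truncated Gag reveals a further binding defect, whether direct or indirect.

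4. If there is such a defect, ask which contact inhibition needs. The authors should disable each in a matched background and show that the unaltered control still inhibits. A contact is dispensable if inhibition survives its loss, as it does when F676D disables the p6 site. If inhibition needs the contact that I212D has lost, this mutant cannot show whether CHMP4 matters too.

5. Do not let Broi (residues 1–202) settle the argument. It binds Gag and inhibits release without binding CHMP4, but it may act differently from Bro1-V.

6. Make your recommendation conditional on the blots. If the mutant matches wild type on every Gag version, favor the CHMP4 explanation. If it loses one, ask the authors to describe the phenotype as confounded and withdraw the claim that lost ESCRT-III recruitment alone explains it.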